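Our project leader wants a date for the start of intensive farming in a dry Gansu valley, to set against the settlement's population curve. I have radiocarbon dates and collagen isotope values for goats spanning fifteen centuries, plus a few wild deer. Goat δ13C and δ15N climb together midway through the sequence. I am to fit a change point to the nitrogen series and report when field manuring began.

A break in raw δ15N might only date the goats' move onto saltwort and amaranth. Wild C4 herbs can naturally run about 1–5‰ above the C3 herbs beside them, especially the nitrogen-rich forbs. I should remove that contribution before fitting anything.

So I'll convert δ13C into each goat's C4 fraction, f, using the share of nitrogen supplied if forage concentrations differ. With f0 as the early mean, my series becomes

adjusted δ15N = measured δ15N − D × (f − f0).

Ideally D comes from C4 and C3 plants on the same unmanured plots, weighted for goat diets. My stand-in for dry northern China is 2.3‰. I'll refit repeatedly, drawing diets, dates and one shared D each time, across 1–5‰.

The offset isn't found everywhere, so zero and negative values get runs too. The deer's slope of δ15N on f offers a check.

If the break disappears, wild forage is enough and these bones cannot date manuring, even if it happened. If a rise survives, I'll weigh drying climate, dung-rich pasture and physiology, and ask for charred crops.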